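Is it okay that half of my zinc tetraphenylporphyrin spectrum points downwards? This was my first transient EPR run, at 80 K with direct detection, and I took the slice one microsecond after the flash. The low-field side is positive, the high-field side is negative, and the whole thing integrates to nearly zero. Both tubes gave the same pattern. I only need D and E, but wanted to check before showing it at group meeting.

Yes, that is just how a zinc tetraphenylporphyrin triplet should look. Direct detection gives absorption upwards and emission downwards. Intersystem crossing mainly populates the out-of-plane sublevel in this molecule, making the low-field half absorptive and the high-field half emissive. The two nearly cancel, so your integral is expected too.

To get D and E:

1. Subtract the signal before the flash at each field, then subtract an off-resonance transient to remove the laser background. Average a window of about 200 ns around your present slice. Fit this as it stands, since it is not a derivative spectrum.
2. Estimate starting values from the turning points. In field units, the outermost pair is separated by 2|D|, and the other pairs by |D| + 3|E| and |D| − 3|E|. Near g = 2, multiply millitesla by 28 to get megahertz.
3. Check the scale. Expect |D| around 900 MHz, or 0.03 cm⁻¹, giving a total width near 65 mT. E depends on solvent and axial ligation and can approach a third of D, so features may merge and you may see fewer than six.
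4. Simulate a spin-polarised triplet, for example with pepper in EasySpin. Start with g near 2.00 and nearly all the population in the Z sublevel, then refine D, E, the linewidth and the populations. A default thermal simulation will not give the emissive half. If yours comes out inverted, check the sublevel ordering first.

Fit the two tubes separately for a simple check on reproducibility. Report |D| and |E|, since this spectrum alone does not fix their signs, although D is normally taken as positive for this molecule.

For group meeting, overlay the simulation, draw the zero line and label absorption and emission. Add the solvent, temperature, microwave frequency and delay, and it is ready to show.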